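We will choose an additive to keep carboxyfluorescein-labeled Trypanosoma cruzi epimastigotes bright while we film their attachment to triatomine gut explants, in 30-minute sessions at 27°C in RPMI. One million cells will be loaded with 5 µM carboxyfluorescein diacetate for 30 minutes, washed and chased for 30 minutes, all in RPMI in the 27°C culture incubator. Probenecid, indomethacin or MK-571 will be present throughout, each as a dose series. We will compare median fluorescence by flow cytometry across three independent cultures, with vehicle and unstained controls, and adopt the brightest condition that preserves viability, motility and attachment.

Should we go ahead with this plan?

A brighter cell may have retained more dye, but it may also have loaded more or have a more alkaline cytoplasm. Extra loading is no problem here, since you want visible parasites and make no claim about transporters. Fluorescence from the additives should be slight under 488 nm excitation, and the viability, motility and attachment checks should catch cells that hold dye because they are poisoned.

The pH explanation is harder to dismiss. Standard RPMI is buffered with bicarbonate and needs about 5% CO2, whereas a 27°C incubator for epimastigotes usually runs on air. I cannot tell whether yours does, but if so, small volumes could drift toward pH 8 during the hour of loading and chase. Carboxyfluorescein brightens as pH rises, while its diacetate hydrolyzes faster in alkaline medium, leaving less to enter the cells. The parasites regulate their internal pH, so the net effect is uncertain, but all three additives are weak acids whose entry should fall as the medium becomes alkaline.

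The risk is that a useful additive looks ineffective, or that the winning dose reflects how long its tube stood open. Vehicle controls would not correct a change in drug potency, and three cultures could reproduce the same artifact. The ranking might then fail in a filming chamber with different gas exchange and respiring gut tissue.

I would go ahead after switching to bicarbonate-free RPMI with 20 to 25 mM HEPES, adjusted to pH 7.3 at 27°C with the additive already present, since probenecid stocks are often made in alkali. Use that medium for loading, washing, chase, cytometry and filming, so that the brightest acceptable condition is chosen in the medium where it has to work.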